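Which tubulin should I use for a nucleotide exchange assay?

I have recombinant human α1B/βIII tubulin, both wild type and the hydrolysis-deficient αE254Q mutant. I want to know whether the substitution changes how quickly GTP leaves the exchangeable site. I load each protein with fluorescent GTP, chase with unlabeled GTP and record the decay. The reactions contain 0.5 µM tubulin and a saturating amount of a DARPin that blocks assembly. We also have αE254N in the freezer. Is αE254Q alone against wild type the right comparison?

Use pure αE254Q against wild type, just as you planned.

The time to worry about this mutant is when its microtubules must stand in for the native GTP cap. Polymerized alone, it grows and nucleates too fast, curves and probably understates lattice expansion. The likely cause is that a small perturbation, repeated at every subunit, is amplified by the lattice. For that work, people start with about 20% αE254Q and 80% αE254N and tune the ratio to wild-type growth speed.

Your DARPin keeps the dimers from assembling, so there is no lattice to amplify anything. Adding αE254N would only put a second protein into a signal that you want to assign to αE254Q.

Run both proteins in the same buffer at the same temperature, with the same DARPin concentration. Fit each trace to F(t) = F∞ + A·exp(−kt), inspect the residuals, and confirm that doubling the unlabeled GTP leaves k unchanged. Then compare k across independent preparations and report it as the release rate of the fluorescent nucleotide from DARPin-bound dimers.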